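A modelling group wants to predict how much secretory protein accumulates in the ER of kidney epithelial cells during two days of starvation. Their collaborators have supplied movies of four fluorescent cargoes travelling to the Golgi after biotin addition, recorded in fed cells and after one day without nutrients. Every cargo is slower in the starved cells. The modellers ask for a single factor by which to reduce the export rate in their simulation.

All four clocks start with biotin. Mean arrival time is therefore T = R + E, where R covers uptake and unhooking and E covers transport. The simulation needs E, but averaging cargoes preserves any shared increase in R, potentially predicting a backlog that never forms.

To constrain E, change R using ligand-dispersed FKBP aggregates, and eliminate it by tracking endogenous ERGIC-53 puncta, an export proxy. Compare starved with fed cells at 2, 24 and 48 hours, since export may recover. Reduce the general rate only where all three assays show slowing.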